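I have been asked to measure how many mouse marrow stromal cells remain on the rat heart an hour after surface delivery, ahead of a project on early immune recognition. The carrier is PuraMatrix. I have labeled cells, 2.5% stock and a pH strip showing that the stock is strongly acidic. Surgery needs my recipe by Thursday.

I should mix the cells with unneutralized peptide. NaOH is tempting, but it clumps the gel and increases cell death. Sonicating those clumps rescues viability, yet leaves material that sticks to glass and vanishes from a beating heart within an hour.

I'll dilute the stock to 1.6–2.0% with sucrose at about 10%, then add an equal volume of cells in Hanks' balanced salt solution just before spreading. That gives 0.8–1.0% peptide at pH 4–5, which rat stromal cells tolerate for an hour. Mouse cells might differ, so I'll check survival against saline first, then retention on the heart.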